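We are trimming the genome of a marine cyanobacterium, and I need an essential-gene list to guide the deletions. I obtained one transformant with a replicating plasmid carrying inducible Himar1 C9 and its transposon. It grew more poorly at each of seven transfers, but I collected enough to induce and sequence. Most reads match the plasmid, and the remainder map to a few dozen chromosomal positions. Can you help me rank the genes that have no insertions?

A ranking made now would label many dispensable genes essential. With so few sites, most genes are empty by chance. The worsening growth also suggests that C9 acted before induction, destroying donors or interrupting vital genes. That cause is an inference, but deeper sequencing cannot recover diversity the culture never had.

1. Change the enzyme, which matters most. Use the most active version that remains stable through production. C9 is a sensible start for short expansions on temperature-sensitive vectors. Given your decline, use E137K with wild-type glutamine at 131, and induce more cells to compensate.

2. Put it under both an inducible promoter and a theophylline riboswitch, favouring low background over peak expression. This arrangement can be propagated and still yields insertions in Chlamydia. That does not establish saturation there or stability in your cyanobacterium.

3. Carry new transformants through at least seven transfers under selection, alongside empty-vector, transposon-only and transposase-only strains. If the controls thrive while the donor weakens, lower translation further or move to Q131R-only or wild-type Himar1.

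4. Compare each inducer alone with the pair. The riboswitch may simply dampen translation without responding usefully to theophylline.

5. Expand and induce, keeping an uninduced portion, and sequence both. Enrich for transposon-chromosome junctions and count unique sites, since plasmid reads say nothing about coverage. If one site keeps recurring, compare independent transformants to help separate a hotspot from a pre-existing clone.

6. Combine independent inductions until new sites level off, making sure that sequencing depth is not the limit.

Only then should you rank genes, allowing for how many TA target sites each contains. Treat short genes with few targets as unresolved, and confirm important calls individually before planning large deletions.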